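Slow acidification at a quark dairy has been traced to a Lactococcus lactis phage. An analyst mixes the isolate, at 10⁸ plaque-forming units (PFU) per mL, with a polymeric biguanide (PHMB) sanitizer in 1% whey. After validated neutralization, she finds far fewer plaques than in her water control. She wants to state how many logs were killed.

Each plaque marks one infectious unit, whatever its size. If L viable phages occupy clumps of average size k, only L/k register. Hence apparent log kill equals true log kill plus log₁₀k. PHMB can raise k without destroying anything, and neutralizer validation, which uses already quenched sanitizer, cannot detect that.

Destruction is irreversible, but clumps can separate, so look for phage reappearing. In three independent runs, sample at 0, 2, 10, 20 and 30 minutes, diluting 50-fold into neutralizer. Plate tenfold dilutions past the expected blank, converting each separately: PFU/mL = 50 × plaques ÷ (mL plated × dilution).

Equally plated neighbors should split N plaques 10:1, leaving the weaker N/11, with standard deviation 0.29√N. Later titers should not exceed earlier ones beyond control scatter.

Repeated violations of either rule make kill unquantifiable. Report suspected aggregation, with the highest well-supported titer from the contact time onward as minimum survival. Otherwise, report log₁₀(control/treated) as PFU reduction, since constant k remains invisible. Support for this effect is only qualitative, so check for intact clusters by electron microscopy.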